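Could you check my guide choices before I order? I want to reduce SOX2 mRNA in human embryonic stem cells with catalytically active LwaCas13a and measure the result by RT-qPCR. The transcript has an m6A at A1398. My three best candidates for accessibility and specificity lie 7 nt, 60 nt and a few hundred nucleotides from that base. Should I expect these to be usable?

Knockdown data arise when a guide binds its transcript and activates Cas13a to cut RNA, leaving less template for RT-qPCR. Covering an m6A matters for a different tool, inactive Cas13a joined by a short linker to the isolated ALKBH5 catalytic domain, where adjacent guides can fail to demethylate the site. You are using the active nuclease, so no tethered enzyme has to reach A1398. Expect the usual variation in efficiency between guides. Order all three, compare them with a non-targeting guide, and keep the one that gives the best knockdown.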